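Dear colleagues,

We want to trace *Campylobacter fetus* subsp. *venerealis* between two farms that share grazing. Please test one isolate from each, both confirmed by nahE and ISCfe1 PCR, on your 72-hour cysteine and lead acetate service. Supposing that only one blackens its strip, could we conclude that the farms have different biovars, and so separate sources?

Dear Field Team,

Confusion with subspecies *fetus*, which also usually makes H₂S, would be most people's worry, but your two PCR markers deal with that.

Our concern is that your conclusion rests on something not having happened by a set hour. A late responder and a non-responder are indistinguishable at that point. Dissected fly brains, for example, seem barely to activate genes after an hour in high potassium, but for unknown reasons just need longer.

Your pale strip could belong to a slow intermedius isolate, and you might dismiss a real link between the farms.

A 72-hour negative doesn't establish biovar venerealis, since roughly one intermedius isolate in five gives that result. Ask us to continue to five days, microaerobically at 37 °C, when most such isolates show themselves. If the strip stays pale, request L-cysteine transporter PCR. A 310 bp product would support different biovars, whereas 714 bp would make both intermedius.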